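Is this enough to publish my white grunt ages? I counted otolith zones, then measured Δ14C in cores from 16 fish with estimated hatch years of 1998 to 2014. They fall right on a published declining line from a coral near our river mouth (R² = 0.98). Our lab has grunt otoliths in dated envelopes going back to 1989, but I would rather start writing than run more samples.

Open those envelopes first. A coral can fit tightly yet read higher than local fish, even beside a river. Cores matching it would then have been aged too young.

Mill about 0.2 mm from the edges of 25 to 30 archived adult otoliths across sites and decades. Regress their Δ14C on formation midpoint, and compare slope and level with the coral. Estimated minus true age is roughly −(coral Δ14C − edge Δ14C)/|slope|, so a coral 5‰ high, falling 2.3‰ yearly, hides about two years. Judge your cores against the otolith line.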